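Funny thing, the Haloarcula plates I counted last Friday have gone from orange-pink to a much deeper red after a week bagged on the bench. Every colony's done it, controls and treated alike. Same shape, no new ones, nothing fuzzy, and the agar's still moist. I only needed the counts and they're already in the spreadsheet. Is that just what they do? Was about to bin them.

Yes, that's just what they do. Haloarcula colonies get their colour from carotenoids, mainly bacterioruberin, and commonly deepen from orange-pink to red as they age and pigment builds up. The same change across controls and treated plates, with no new colonies, fits normal ageing.

Your counts stand, and the extra week has usefully shown that you didn't miss any slow recoverers on the treated plates. Go ahead and bin them with your usual autoclave waste.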